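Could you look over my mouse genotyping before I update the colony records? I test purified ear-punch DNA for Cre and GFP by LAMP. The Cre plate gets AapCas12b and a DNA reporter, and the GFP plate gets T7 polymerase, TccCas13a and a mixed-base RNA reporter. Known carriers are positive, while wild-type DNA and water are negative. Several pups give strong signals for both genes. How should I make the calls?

The standard approach is to treat each reporter as evidence of its own target. Its weakness appears when both enzymes occupy one well, where activated AapCas12b can cut the mixed-base RNA reporter and make a Cre-only pup seem to carry GFP. Your enzymes are on different plates, so that cannot happen, and the standard reading is right.

1. Subtract each plate's no-target background from its sample readings.
2. Apply your established cutoff for each gene, confirming that the carrier and wild-type controls fall on the correct sides.
3. Enter pups above both cutoffs as carrying both Cre and GFP, and repeat any borderline wells as you normally would.

You can keep your present enzymes and reporters and update the records today.

Revisit this only if you merge the assays into one well. Reports of interference conflict, so you would first check Cre-only DNA for signal in the GFP channel. A response would mean keeping TccCas13a for an internal control and moving GFP to HheCas13a with poly(U), which AapCas12b spares, after confirming that HheCas13a performs in one pot.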